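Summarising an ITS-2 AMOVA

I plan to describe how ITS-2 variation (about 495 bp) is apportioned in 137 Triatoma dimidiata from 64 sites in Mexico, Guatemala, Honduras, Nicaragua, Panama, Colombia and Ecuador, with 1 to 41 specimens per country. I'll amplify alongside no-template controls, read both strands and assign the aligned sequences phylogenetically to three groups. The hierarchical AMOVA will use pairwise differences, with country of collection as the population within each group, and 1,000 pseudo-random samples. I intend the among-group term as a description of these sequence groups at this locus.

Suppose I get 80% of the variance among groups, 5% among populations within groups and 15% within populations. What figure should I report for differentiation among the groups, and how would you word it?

Your among-group term depends on consistent sequence differences, so I first considered whether the bench steps could manufacture them. Preservatives and extraction carryover can damage DNA or inhibit PCR, but mostly cause failed reads. Water, tubes and primers can carry stray amplicons, which your no-template controls check. Polymerase can miscopy bases or slip in ITS-2 repeats, and leftover dye terminators can obscure peaks, but reading both strands resolves most ambiguities. To generate 80%, these errors would have to recur across whole sets of specimens. Occasional miscalls would instead add slightly to the within-population term.

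Alignment could matter more, because a repeat-length change may count as several differences if every gap position is scored. That can shift the percentage, so state your gap treatment, but it doesn't invalidate the partition.

The groups are also defined from the sequences being analysed, which favours a large among-group component. This would undermine a permutation P value offered as proof that the groups exist. You only intend to describe them at this locus, so the figure serves your purpose.

Report 80%, or ΦCT = 0.80. I'd write: "Differences among the three phylogenetically defined ITS-2 groups accounted for 80% of molecular variance at this locus (ΦCT = 0.80), with 5% among country populations within groups and 15% within populations. Because the groups were defined from these sequences, this partition is descriptive." Your table can also give ΦSC = 0.25 and ΦST = 0.85.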